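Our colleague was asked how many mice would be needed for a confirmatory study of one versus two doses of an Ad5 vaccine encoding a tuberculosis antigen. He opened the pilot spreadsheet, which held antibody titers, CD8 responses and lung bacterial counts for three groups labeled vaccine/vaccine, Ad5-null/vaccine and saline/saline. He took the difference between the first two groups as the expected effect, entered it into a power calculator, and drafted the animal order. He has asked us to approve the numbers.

The pilot's supposed one-dose group received Ad5-null before its vaccine. In mice, that exposure usually dampens or eliminates antibody and CD8 responses to an antigen subsequently encoded by Ad5, and it can cost protection too. His effect size is therefore probably larger than the true advantage of two doses over one. Sample size scales with the inverse square of the effect, so if the real difference is half as large, he needs about four times as many mice.

The spreadsheet cannot supply the right difference, because its saline group was never vaccinated. Before ordering, he should do the following.

1. Repeat the pilot with a saline/vaccine arm (B) alongside vaccine/vaccine (A), Ad5-null/vaccine (C) and the saline/saline challenge baseline (D). Keep dose, route and timing matched.

2. Verify that the insert has a known CD8 epitope, and test for anti-Ad5 antibodies before the second injection to confirm exposure.

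3. Calculate A − B from mean log values. This is the benefit the confirmatory study must detect. His original figure was A − C, which equals (A − B) − (C − B) and so includes any harm done to the controls.

4. Test C − B in both directions, with confidence intervals, for antibodies, T cells and lung counts individually. Findings differ from lab to lab, and antibodies sometimes increase, as with Friend virus antigens, so he must check this himself instead of borrowing a correction factor. For lung counts, a positive difference means poorer protection.

5. Inspect detection limits. If both A and C have undetectable counts, that does not show equal protection, and their spread is no basis for a power calculation.

6. Recalculate the order using a cautious estimate of A − B for the primary endpoint and the variability in those arms. Keep B as the confirmatory study's main comparator.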